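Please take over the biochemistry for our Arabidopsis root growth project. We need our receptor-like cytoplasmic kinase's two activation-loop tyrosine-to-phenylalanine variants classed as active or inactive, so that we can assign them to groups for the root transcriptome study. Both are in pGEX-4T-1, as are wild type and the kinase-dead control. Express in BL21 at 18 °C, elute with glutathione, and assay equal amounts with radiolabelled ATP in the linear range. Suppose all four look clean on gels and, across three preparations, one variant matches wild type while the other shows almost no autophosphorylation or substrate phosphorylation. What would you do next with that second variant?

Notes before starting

Three preparations agree, the inputs are equal and the assay is linear, so a bad batch is an unlikely explanation. Losing both autophosphorylation and substrate phosphorylation also means I haven't merely removed the residue that takes the label. Prior phosphorylation in BL21 could fill the autophosphorylation sites and hide that signal, but it wouldn't readily explain the silent substrate. The protein in my tube really is close to inactive.

The tempting interpretation is that this tyrosine, through its hydroxyl or its phosphorylation, is needed to order the activation loop. That is plausible. However, what I have assayed is a GST fusion, and the label will be applied to a kinase in roots that carries no GST. The tag adds about 26 kDa and dimerises, holding two kinase molecules together throughout expression and assay. For an enzyme that activates by phosphorylating its own loop, that enforced pairing could help, or it could trap an unproductive arrangement. A slightly altered loop might fail in that setting and work adequately in the free protein.

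Do my controls cover this? Wild type shows only that the normal loop tolerates GST, and the kinase-dead control excludes contaminating activity. Neither tests whether the tag and this particular substitution interact. A clean gel tells me nothing about conformation either. Genuine inactivity is still the likelier answer, but the risk matters because a wrong assignment would distort the interpretation of an entire transcriptome experiment, and pGEX-4T-1 already provides a thrombin site that lets me test it in a few days.

I'll hold off classifying the second variant, cleave the GST from all four proteins in parallel, remove the tag and protease, and repeat the same assay. Since thrombin can nick other sites, I'll match the inputs by intact kinase band. If the variant stays near the kinase-dead level while cleaved wild type works, it goes into the inactive group. If its activity returns, I'll class it as active and report the tag dependence.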